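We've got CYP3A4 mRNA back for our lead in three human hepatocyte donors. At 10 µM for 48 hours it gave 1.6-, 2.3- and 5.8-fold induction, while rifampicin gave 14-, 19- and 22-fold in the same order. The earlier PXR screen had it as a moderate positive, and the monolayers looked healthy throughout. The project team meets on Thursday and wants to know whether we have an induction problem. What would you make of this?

Treat it as a positive that needs following up, though whether it matters clinically depends on exposure. Under ICH M12, a concentration-dependent increase of at least twofold in one donor at relevant concentrations is enough, so don't average the three. Your responses are about 5, 7 and 23% of rifampicin's increase over vehicle, which is modest but fits the PXR result.

Before Thursday, compare 10 µM with the predicted unbound steady-state Cmax. The basic assessment considers concentrations up to 50 times that value, so at around 0.2 µM or above, you can't dismiss the signal. If exposure is far lower, you may be fine, but you'll need a curve to show it.

I'd run seven or eight concentrations in the same donors, roughly 0.03 to 30 µM as solubility and viability allow, to get EC50 and Emax. Measure parent in the medium on the last day, since depletion can understate potency. Include CYP2B6 and CYP1A2 mRNA, plus midazolam activity, as rising mRNA with flat activity can flag time-dependent inhibition. Then put the worst donor through a mechanistic static model, moving to PBPK if that flags a risk.

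I'd tell the team that the lead induces CYP3A4 in vitro, the clinical risk is still unquantified, and this alone is no reason to drop it.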